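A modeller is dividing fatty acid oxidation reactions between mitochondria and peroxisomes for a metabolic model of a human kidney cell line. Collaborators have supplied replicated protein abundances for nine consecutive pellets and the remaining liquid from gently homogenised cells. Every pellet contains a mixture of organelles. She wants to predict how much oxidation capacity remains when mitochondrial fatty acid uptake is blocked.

Her prediction requires correct enzyme locations. Centrifugal force scales as diameter³ × excess density, and drag as diameter × speed, so speed scales as diameter² × excess density. Mitochondria, often larger, should therefore pellet earlier, giving distinct profiles despite mixing. At equilibrium size drops out, so 8–18% iodixanol may do worse, although denser gradients resolve prefractionated mouse liver.

Divide each enzyme's values by their sum and match them to marker profiles. The size explanation is untested and labs' results vary, so verify marker separation first, especially for peroxisome/endoplasmic reticulum (ER), ER/plasma membrane and lysosome/mitochondrion.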